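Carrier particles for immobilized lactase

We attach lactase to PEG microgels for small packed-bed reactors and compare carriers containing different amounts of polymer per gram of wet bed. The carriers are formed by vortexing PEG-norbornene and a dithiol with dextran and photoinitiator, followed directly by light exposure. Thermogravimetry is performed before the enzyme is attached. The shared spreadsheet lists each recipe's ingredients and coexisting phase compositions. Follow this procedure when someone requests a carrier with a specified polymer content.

1. Set the carrier grade through overall PEG, starting with 2.2, 3.4 and 5.0%. Bed polymer content rises approximately linearly with it. The spreadsheet's PEG-rich compositions are poor guides because they assume equilibrium, and freshly vortexed phases apparently gel while partly mixed.

2. Supply enough dextran for a clearly two-phase mixture dominated by the dextran-rich phase, so that PEG cures as separate particles.

3. Illuminate each tube before vortexing the next. Tubes left in a long queue can give richer beds or very little product.

4. Wash and swell the carriers in water, then pack them uniformly, since water between particles counts toward the result. Divide the mass lost near 350–425 °C by the wet mass.

5. Plot this fraction against overall PEG and read the requested recipe from a fitted line. Include an intercept, because the response is less than proportional.

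6. Repeat one PEG level on another tie-line, because the rule has had little testing. Polymer content should hold steady. Check bed compression too, as a larger dextran-rich to PEG-rich volume ratio tends to soften particles.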